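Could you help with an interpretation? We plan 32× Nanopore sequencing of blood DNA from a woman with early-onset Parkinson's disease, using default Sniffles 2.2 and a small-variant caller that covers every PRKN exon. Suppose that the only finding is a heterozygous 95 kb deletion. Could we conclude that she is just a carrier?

Most people would worry about an overlooked point mutation, but your small-variant calling addresses that. I'm more interested in the pass-or-fail test behind your list, since true cases that meet such tests poorly simply vanish. In drug-site mapping, requiring excess drug to block labelling by an analogue can reject a real site, possibly because the analogue binds more tightly.

Sniffles requires deletions over 50 kb to fall below about 0.66 of flanking depth. Heterozygotes average 0.5, so patchy coverage could conceal her recessive diagnosis.

Her genotype would be undetermined, because one correct call can coexist with a larger, missed deletion on the other allele. Plot binned depth across PRKN and a few megabases around it. Rerun with `--long-del-coverage 1.5`, which can recover that deletion, and confirm additions with depth and junction reads. Look also for stretches at 1.5 or 2 times baseline, since large gains can remain uncalled even after tuning and realignment.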